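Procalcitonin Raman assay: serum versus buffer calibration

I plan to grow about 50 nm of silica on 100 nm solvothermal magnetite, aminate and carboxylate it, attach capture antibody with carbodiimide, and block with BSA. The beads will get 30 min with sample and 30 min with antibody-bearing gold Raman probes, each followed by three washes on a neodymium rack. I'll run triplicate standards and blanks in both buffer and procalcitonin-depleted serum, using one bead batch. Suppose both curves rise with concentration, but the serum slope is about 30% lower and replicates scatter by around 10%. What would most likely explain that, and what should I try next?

My first thought is whether I could be losing beads in the washes. A 50 nm shell doubles the diameter and leaves the particle roughly a quarter magnetite by mass. However, the core keeps its magnetic moment while drag only doubles, so collection should take about twice as long, probably minutes on a neodymium rack. Serum's viscosity slows the first collection somewhat more, but losing an extra 30% would require pulling off the liquid well before it cleared. With adequate collection time, that seems unlikely.

Next I consider what serum does during capture. Its proteins adsorb to the beads, partly masking antibodies, and its viscosity slows binding during a fixed 30 minutes. That can readily cost 30%. The gold probes arrive after washing, so direct serum damage to them should be minor. Scatter of 10% is ordinary for bead handling and Raman readout.

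I would read this as a normal serum matrix effect in a working assay. I'd calibrate in depleted serum, since the buffer curve would underestimate samples, and check spike recovery in several individual sera. To recover slope, I'd try two- to fourfold dilution in BSA/Tween buffer, comparing at equal final analyte concentrations, or a 60-minute capture. I'd keep the shell as planned.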